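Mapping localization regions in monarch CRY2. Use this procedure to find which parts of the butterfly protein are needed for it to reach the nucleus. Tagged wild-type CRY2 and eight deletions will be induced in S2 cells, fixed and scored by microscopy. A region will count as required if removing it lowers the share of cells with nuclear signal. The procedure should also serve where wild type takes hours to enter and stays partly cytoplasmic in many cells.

A wild type that enters slowly and partially is a warning to check the host cells before calling any deletion defective. Fly PER and TIM behave this way in one S2 subline, where added importin α1 makes their entry earlier and fuller. CRY2 may or may not respond to an importin.

1. Choose a candidate importin and express it constitutively. Importin α1 is a reasonable first try, though CRY2 might use another.
2. Keep it full length, because without its importin-β-binding domain it does not drive import.
3. Transfect inducible wild-type CRY2 with the importin or the same amount of empty vector, so that DNA load is matched.
4. Fix two, four and eight hours after induction, to catch changes in both onset and extent.
5. Score at least 100 cells per condition as nuclear, uniform or cytoplasmic. Code the slides, since borderline calls invite bias.
6. If the importin has no effect, map without it. If it advances or increases entry, run all eight deletions with and without it, and report the dose sensitivity alongside both maps.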